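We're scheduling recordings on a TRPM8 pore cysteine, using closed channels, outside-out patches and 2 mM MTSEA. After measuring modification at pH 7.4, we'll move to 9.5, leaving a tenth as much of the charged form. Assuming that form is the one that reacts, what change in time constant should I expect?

Your prediction starts from a high dose, and a response running near its limit can absorb a big cut unnoticed. Screens for Yersinia secretion inhibitors meet this pattern: secretion can drop appreciably without dimming the reporter, probably because its feedback needs a severe block.

If your rate is similarly insensitive, predicting tenfold slowing would overshoot, and a smaller change could make you abandon a correct assumption.

Twofold is a provisional guess, borrowed from just one TRPV1 site. There, millimolar reagent almost saturates modification, apparently because the cysteine is uncovered slowly, so don't count on acceleration from extra thiolate either. Allow four to five of those doubled time constants, extending exposure if there's no plateau. Include 0.1 mM at both pH values, fit τ against inverse charged concentration with a free intercept, and base your predictions on that line.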